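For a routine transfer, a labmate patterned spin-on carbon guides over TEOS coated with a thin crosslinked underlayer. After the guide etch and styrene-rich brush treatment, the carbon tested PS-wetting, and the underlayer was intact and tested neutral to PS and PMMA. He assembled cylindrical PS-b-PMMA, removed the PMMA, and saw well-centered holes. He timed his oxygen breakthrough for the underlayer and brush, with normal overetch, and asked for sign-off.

His plan is sound. A much longer breakthrough is needed when PS-wetting walls surround a PMMA-wetting floor, as can happen with brushed oxide. Such a floor gathers a PMMA coating, and the attached PS blocks seal off the cylinder. Here the floor is an underlayer that remained neutral after processing, so nothing drives that coating to form. Simulations predict little or no extra residue in this case. He should run the etch as written and confirm the result at the usual inspection of the oxide after stripping.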